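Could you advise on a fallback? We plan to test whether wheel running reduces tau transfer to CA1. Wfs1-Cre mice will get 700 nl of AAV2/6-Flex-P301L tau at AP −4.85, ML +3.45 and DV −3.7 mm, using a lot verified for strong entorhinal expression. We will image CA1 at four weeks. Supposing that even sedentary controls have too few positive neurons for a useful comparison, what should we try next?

Most people would blame a weak vector, but your lot's verified expression makes that unlikely. I would ask instead why you are imaging just one destination. That choice trusts a marker to select a single kind of cell, and cells in places or states that nobody originally examined often share a marker. When rat fat stromal cells are reprogrammed toward myelin-forming cells, for example, the usual identifier O4 also appears on cells that have not fully converted.

You are treating every Wfs1 neuron as a CA1-projecting neuron. At your site, some may be stellate cells that feed the dentate gyrus, although nobody has proved this. Your images would then miss part of the transfer, and you might abandon a working model.

What is known is that Wfs1-Cre does not fix the destination by itself. At your AP and ML, DV −3.7 gives dentate spread with weaker CA1 labelling, and DV −3.3 gives CA1-selective spread. So image the dentate before adding vector or time. The evidence covers only those two sites, so try both with a Cre-dependent reporter in your own mice. The shallower one should label axons in CA1 stratum lacunosum. If it does, run the exercise experiment at −3.3, count both subfields, and have someone blind to the counts identify ventral placements for separate analysis.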